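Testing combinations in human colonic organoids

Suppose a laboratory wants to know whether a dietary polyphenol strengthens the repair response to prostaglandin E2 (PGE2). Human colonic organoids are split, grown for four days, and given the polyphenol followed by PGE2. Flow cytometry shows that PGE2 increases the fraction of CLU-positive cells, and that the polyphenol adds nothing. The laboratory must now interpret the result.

Test earlier addition before calling the polyphenol inactive. In mouse small intestinal organoids, YAP, which drives this repair state, is spontaneously active for roughly 72 hours after plating. A compound that sustains YAP can enhance PGE2 when added on Day 1 yet fail on Day 3. PGE2 itself works at both times, so its success cannot exclude a missed enhancer.

The evidence is narrow, and human timing may differ. Stain untreated cultures daily for nuclear YAP, dose before any decline, and compare with late addition, using equal exposures and age-matched controls.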